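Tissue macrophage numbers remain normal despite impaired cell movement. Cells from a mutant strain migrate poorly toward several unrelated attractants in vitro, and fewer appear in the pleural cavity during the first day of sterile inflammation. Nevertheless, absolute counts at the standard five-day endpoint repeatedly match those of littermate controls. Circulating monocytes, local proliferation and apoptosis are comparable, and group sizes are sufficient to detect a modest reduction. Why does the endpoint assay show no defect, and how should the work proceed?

A day-five count reflects entry minus loss, so poorly motile cells that both enter and leave slowly can reach normal numbers. This fits your data but needs testing. The cells may also simply catch up as accumulation plateaus at a level set by space and growth factors, or resident macrophages may conceal a shortage of recruited cells.

I would proceed in this order:

1. Test exit over a window too short for entry to compensate much. On day 4, randomize each genotype to intracavity LPS or PBS and count live macrophages four hours later. The peritoneal thioglycollate dose is 1.25 µg, so pilot it in the pleura, confirming that control counts clearly fall. Test the genotype by treatment interaction on log counts. A smaller fall in mutants suggests impaired exit, but check viability and cytokines, since death, adhesion and LPS sensing also affect recovery.
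2. Count cells at baseline, 16 hours and days 2, 3 and 5, separating neutrophils, Ly6C-high monocytes, and recruited and resident macrophages. Converging curves fit catch-up or slower exit, while a persistent shortage of recruited cells points to masking by residents.
3. Transfer differently marked mutant and control monocytes intravenously at 1:1 into inflamed wild-type hosts, on day 0 or day 4. Compare pleural and blood ratios 18 hours later to measure cell-intrinsic entry. If late entry is normal, investigate a compensating recruitment route.
4. To confirm slower exit, transfer labeled macrophages into the cavity and measure their retention and appearance in mediastinal nodes.

Should transfers yield too few cells, use mixed marrow chimeras, where competition often exposes a hidden defect. Make the early time point the primary readout, and describe the present phenotype as impaired migration and early recruitment with normal later accumulation.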